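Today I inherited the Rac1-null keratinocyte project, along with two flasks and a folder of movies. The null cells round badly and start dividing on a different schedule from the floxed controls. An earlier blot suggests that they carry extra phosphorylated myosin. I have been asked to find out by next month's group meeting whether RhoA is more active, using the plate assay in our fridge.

Since the trouble appears at division, I need to sample cells approaching it. Simply lysing these flasks could bury a G2 increase under all the other phases.

I'll split each genotype into vehicle, double thymidine for G1/S, and RO-3306 for G2 (about 9 µM, 16–20 hours). After piloting for matched DNA profiles and survival, I'll lyse directly from arrest, because release could put the genotypes in different phases. Then I'll compare null with control within each treatment, at equal protein, on three separate occasions. G2 is only my best guess for keratinocytes, and the other conditions will test it.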